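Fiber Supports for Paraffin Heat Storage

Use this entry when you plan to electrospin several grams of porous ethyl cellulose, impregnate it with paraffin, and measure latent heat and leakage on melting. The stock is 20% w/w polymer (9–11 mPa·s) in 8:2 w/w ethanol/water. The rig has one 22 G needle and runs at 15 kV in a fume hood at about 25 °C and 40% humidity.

This stock jets steadily at 150 mL/h in brief runs, despite possible instability at 10–30.

1. Spin downward across 20 cm, because sideways spinning leaves pores underdeveloped.
2. Run 1, 30 and 150 mL/h for ten minutes each. Finish all three, since stopping early forfeits a hundredfold output gain over 1 mL/h.
3. Dry, weigh and image the deposits to confirm quality. Expect porous, thicker, somewhat weaker fibers at 150.
4. Treat longer runs as trials, since they remain unverified. Attempt one if steady jetting gives separate, bead-free fibers at about 80% yield.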